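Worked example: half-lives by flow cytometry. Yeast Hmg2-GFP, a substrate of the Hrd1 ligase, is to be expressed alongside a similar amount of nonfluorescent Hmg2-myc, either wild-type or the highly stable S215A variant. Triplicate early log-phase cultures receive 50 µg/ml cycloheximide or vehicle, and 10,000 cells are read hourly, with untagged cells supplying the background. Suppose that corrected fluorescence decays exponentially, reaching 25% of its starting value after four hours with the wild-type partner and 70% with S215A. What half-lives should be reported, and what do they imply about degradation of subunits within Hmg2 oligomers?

I'll start with the arithmetic. For exponential decay, the half-life is the elapsed time multiplied by ln 2 and divided by the negative logarithm of the fraction remaining. Reaching 25% in four hours gives 2.0 hours, and reaching 70% gives about 7.8 hours. The fluorescent protein is identical in both strains, so its partner has slowed its loss nearly fourfold.

Does fluorescence really track the protein? GFP that matures after cycloheximide addition, or a little residual cell division, could shift the apparent rates. But the reporter and treatment are the same in both strains, and Hrd1 substrates are extracted and destroyed by the proteasome, generally along with their GFP. I can't see these modest effects turning 25% into 70%.

Next I wonder whether S215A could act without touching the reporter. It might tie up Hrd1, but the partners are present in similar amounts, and a variant that resists the misfolding Hrd1 recognises should compete less well than wild-type. Alternatively, a catalytically active partner could change the supply of GGPP, the degradation signal. Yet a reductase that persists through the chase should sustain that signal and speed degradation, which is the opposite of the result. Neither route looks likely to explain a fourfold slowing.

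I would report half-lives of about 2.0 hours with the wild-type partner and 7.8 hours with S215A. They imply that subunits are not degraded independently: a stable subunit protects a wild-type one in trans, most simply through coupled conformation or recognition within mixed oligomers. The 7.8 hours is an apparent value for the whole reporter pool, extrapolated beyond the four-hour chase, so it doesn't specify the half-life of a particular mixed oligomer or how many stable subunits protection requires.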